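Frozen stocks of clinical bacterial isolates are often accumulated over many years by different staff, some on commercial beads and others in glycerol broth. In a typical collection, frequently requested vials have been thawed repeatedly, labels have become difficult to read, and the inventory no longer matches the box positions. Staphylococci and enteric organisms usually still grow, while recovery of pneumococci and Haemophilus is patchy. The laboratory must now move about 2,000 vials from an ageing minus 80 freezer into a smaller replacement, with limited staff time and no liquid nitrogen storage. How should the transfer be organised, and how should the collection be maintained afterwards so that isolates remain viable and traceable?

Move the vials frozen, rebuild the inventory as you go, and leave most reculturing until afterwards. First check capacity, since 2,000 vials need about 25 boxes of 81 positions, and agree what can be discarded. Prioritise irreplaceable, published and outbreak isolates.

Let the new freezer hold temperature for 48 hours with its alarm tested. Have two people work through one box at a time on dry ice, photographing labels and recording each vial's new position and unique number. Use prechilled boxes and labels made for frozen surfaces. Set doubtful vials aside, because identifying the species cannot restore provenance. If time runs short, move boxes intact and audit later.

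Rescue pneumococci, Haemophilus and repeatedly thawed vials first. Use blood agar for pneumococci and chocolate agar for Haemophilus, at 35 to 37°C in 5% CO2 for up to 48 hours. If nothing grows, try enriched broth, with X and V factors for Haemophilus, or request a replacement. Confirm identity and freeze heavy suspensions of fresh growth in 15 to 20% glycerol broth or skim milk, tryptone, glucose and glycerol medium. Beads suit frequently requested hardy organisms.

Afterwards, keep separate master and working vials, with valuable masters duplicated in another freezer. Remove a bead or scrape the surface without thawing. Give one person responsibility for the inventory, log every withdrawal, and sample viability and positions annually, favouring fastidious organisms.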